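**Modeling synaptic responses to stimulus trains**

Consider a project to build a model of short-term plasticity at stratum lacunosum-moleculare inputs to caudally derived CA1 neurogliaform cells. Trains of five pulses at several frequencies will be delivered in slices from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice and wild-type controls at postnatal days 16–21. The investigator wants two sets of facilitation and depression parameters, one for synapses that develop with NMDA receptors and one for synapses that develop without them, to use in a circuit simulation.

The parameters will be meaningful only if each cell is assigned to the right group, and fluorescence cannot make that assignment in this cross. About half of labeled cells escape, keeping NMDA/AMPA ratios above 1. Roughly a quarter have ratios between 0 and 1, and only the remaining quarter lose all synaptic NMDA current. Cells below 1 have lower paired-pulse ratios than wild-type cells at this age, so a fit to all labeled cells would blend different populations and could describe neither.

Begin by calibrating the preparation with about 15 labeled mutant cells from several animals, plus controls of the same age and lineage. Block inhibition and record the AMPA current at −70 mV. Then apply 5 μM DNQX and record the NMDA current at +50 mV without changing the stimulus. Using peak magnitudes, calculate:

Ratio = NMDA amplitude / AMPA amplitude

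Controls should show a clear lower limit. For this preparation, the cutoff is 1.

The essential step is to repeat this measurement in every cell that contributes trains. Collect the trains first, since DNQX blocks the responses being modeled. Separate cells below 1 from escapers, and verify that the former have small or absent NMDA currents under comparable stimulation. An enlarged AMPA response can lower the ratio by itself.

Next, fit three comparison groups: escapers, reporter-negative neurogliaform cells in mutant slices, and wild-type cells. All three are needed because a ratio above 1 can conceal partial loss. If they agree and only the low-ratio cells differ, the result supports a cell-autonomous effect. Disagreement calls for considering partial loss, network effects or lineage differences.

Pooling is suitable when nearly all labeled cells lack NMDA current, as with Nkx2.1-Cre at days 16–21. For this model, plan about twice the usual number of mutant recordings, and derive the receptor-deficient parameters from cells confirmed to fall below the cutoff.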